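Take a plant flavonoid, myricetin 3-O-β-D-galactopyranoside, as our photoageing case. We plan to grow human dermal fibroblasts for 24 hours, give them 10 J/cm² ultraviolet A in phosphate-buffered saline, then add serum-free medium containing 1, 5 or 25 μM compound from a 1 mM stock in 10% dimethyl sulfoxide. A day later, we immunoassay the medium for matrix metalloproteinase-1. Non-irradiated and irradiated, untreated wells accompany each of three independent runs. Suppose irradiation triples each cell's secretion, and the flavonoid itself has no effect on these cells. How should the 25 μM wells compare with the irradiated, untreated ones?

If the flavonoid is inert, any difference has to come from what accompanies it. Reaching 25 μM from a 1 mM stock is a fortyfold dilution, and because the stock is only 10% dimethyl sulfoxide, those wells receive 0.25% solvent. The 5 and 1 μM wells receive 0.05% and 0.01%. Solvent therefore rises with dose and is absent from the untreated wells, so if it killed cells, the lower metalloproteinase-1 concentration could look like dose-dependent protection.

To bring a threefold signal down even to twofold that way, it would have to remove about a third of the secreting cells. Dermal fibroblasts generally tolerate 0.25% for a day with little or no loss, and appreciable toxicity usually needs roughly 1 to 2% or more. Irradiation and serum withdrawal add stress, but both sets of wells share them, and they are unlikely to make this much solvent lethal.

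Dimethyl sulfoxide also scavenges hydroxyl radicals, so it could conceivably weaken the induction without killing anything. Here, though, it arrives after irradiation, when the short-lived species generated by the light have already reacted and started the signalling. A small effect on later signalling is possible, but I would not expect it to undo much of a threefold response.

The 25 μM wells should therefore read about the same as the irradiated, untreated wells, with no meaningful trend across doses. Both should be about three times the non-irradiated level, or somewhat less in both if irradiation costs some cells. Matching all wells to 0.25% solvent would make the comparison tidier, but the carry-over in your plan is unlikely to produce a false protective effect.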